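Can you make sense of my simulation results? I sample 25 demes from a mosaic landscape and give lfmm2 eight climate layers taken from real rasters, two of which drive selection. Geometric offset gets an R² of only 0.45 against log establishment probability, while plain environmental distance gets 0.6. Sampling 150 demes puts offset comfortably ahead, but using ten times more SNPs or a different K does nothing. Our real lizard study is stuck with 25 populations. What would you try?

My best bet is that 25 demes are too few to estimate effects jointly for eight correlated climate variables, so I'd fit each separately. Geometric offset weights environmental change by the covariance of the estimated SNP effects, so estimation error gives weight to irrelevant directions, especially those your demes barely span. Plain distance has no weights to get wrong. More SNPs just estimate the same distorted weights more precisely, and K doesn't address collinearity, whereas more demes reduce the error, as you found.

Standardize the layers, scaling target sites the same way. Run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each layer k and bind the columns into a matrix B. For environmental difference d and L SNPs, the offset is dᵀBᵀBd/L. Don't sum single-variable offsets, which loses the cross terms. Separate fits double-count shared effects, but that can cost less than noisy joint coefficients. Keep all filtered SNPs, since restricting to candidates doesn't reliably help.

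To test the diagnosis, jointly refit the same 25 demes with only the two causal layers, comparing against distance on those two as well. If offset catches up, the extra predictors are the problem. If it stays poor, check whether the demes cover both causal gradients and whether those gradients track population structure. Replacing the six other layers with independent noise will separate collinearity from sheer predictor number.

Separate fits are less certain for the lizards, where your layers may only be proxies for the drivers. So also try jointly fitting the leading climate PCs (about 95% of variance), projecting target climates with the same centering, scaling and loadings. PCs can miss a selective gradient with little variance, so also try two or three variables chosen from lizard biology, with correlations below about 0.7. Raising lambda in lfmm2 over several orders of magnitude is also worth trying, since the default gives almost no shrinkage.

Compare these over 50 or so draws of 25 demes, scoring on unsampled demes and including runs where your chosen variables miss a true driver. If the lizard sites are still movable, spread them across climate space.

For the real data, use the winning recipe and check that rankings survive dropping each population. If nothing reliably beats distance in simulation, report distance alongside offset and lean on the populations where they agree.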